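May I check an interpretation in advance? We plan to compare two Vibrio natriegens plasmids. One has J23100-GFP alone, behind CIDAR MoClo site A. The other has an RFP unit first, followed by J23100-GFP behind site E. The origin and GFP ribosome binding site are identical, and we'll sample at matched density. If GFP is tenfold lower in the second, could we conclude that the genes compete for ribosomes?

Your comparison also changes the bases adjoining a minimal control sequence. Such a sequence may not include everything its reader touches, in which case the adjoining bases help determine its output.

In E. coli, J23100 falls about 12.5-fold when just the four-base scar changes from A to E, probably through RNA polymerase contacts upstream of the -35 box. Whether V. natriegens responds alike needs checking, but its polymerase is similar. The entire drop you imagine could arise without competition, so that conclusion would not follow.

Test GFP alone behind A and behind E in your host. A scar effect should show up even with RFP absent. Then ask about competition with the junction held constant, ideally keeping GFP behind A in both plasmids. If you need the original brightness behind E and it proves weaker, don't trust a spacer designed to be neutral, as these give inconsistent levels. Try the E. coli procedure: insert 36 random bases between E and the promoter, screen about two 96-well plates against the A reporter, and retest and sequence the matches. Use the chosen spacer in both plasmids.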